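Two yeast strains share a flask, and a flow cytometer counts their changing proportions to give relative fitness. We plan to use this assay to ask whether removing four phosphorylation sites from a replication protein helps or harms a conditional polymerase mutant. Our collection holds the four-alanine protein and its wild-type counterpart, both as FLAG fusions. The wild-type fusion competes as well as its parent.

Rebuild the four-alanine allele without FLAG before crossing it to the polymerase mutant. The reason follows from what each competition measures.

Define an allele's interaction score as its effect on log fitness in the polymerase mutant minus its effect with normal polymerase. Untagged wild type scores zero. Let the substitutions alone score M and the tag alone score T. Together they score M + T + J, where J is whatever requires both on one protein.

Subtracting the tagged control leaves M + J, although we wanted M. Showing that T is zero says nothing about J. If J opposes M and is larger, the sign reverses, however many cells we count.

Removing the tag removes J. Transfer only the substitutions to the native locus by scarless replacement, sequence the whole gene through its stop codon, and cross. Compete several independent doubles and their single-mutant siblings at temperatures spanning the polymerase mutant's limit.

Evidence for such reversal is limited to one allele and partly unpublished. Scoring all four versions estimates J for this protein.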